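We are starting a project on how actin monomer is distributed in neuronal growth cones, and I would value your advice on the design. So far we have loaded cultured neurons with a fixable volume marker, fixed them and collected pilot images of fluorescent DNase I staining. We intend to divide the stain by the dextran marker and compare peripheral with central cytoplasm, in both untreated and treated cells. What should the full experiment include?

The most valuable addition is a sister group, for every condition, that meets detergent before fixative. Your ratio handles thickness, but it counts DNase I on mitochondria and filament pointed ends as monomer. Letting soluble actin escape reveals that contribution.

First, allow roughly a dozen cones per group and plan repeat cultures. For total signal, continue fixing in formaldehyde before permeabilizing.

Second, make the extraction solution from 100 mM PIPES at pH 6.9, 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000 and 1% Triton X-100, adding phalloidin and taxol to 10 µM each. Match osmolarity using salts and sucrose, to about 1000 mOsm if the neurons are marine. Apply it to living sisters for 3–5 minutes, give one wash, and fix.

Third, stain all groups with 5 µg/mL DNase I, acquire matching exposures and remove background.

Fourth, calculate three quantities. R is DNase I/dextran in each region of fixed-first cells, omitting pixels with negligible dextran. E is peripheral R/central R for each cone. The residual fraction f is a region's mean DNase I in extracted cells divided by its mean in fixed-first cells. It uses no dextran, which extraction removes.

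Fifth, present E and f together. Expect f to peak in the organelle-rich center, where mitochondria attract probe and shut out dextran. E then probably understates peripheral enrichment. This expectation has a slim basis in one cell type, and if your f peaks peripherally, the apparent enrichment may be false.

Sixth, consider adding R × (1 − f), with both groups bootstrapped. Label it as an unvalidated estimate that assumes extraction clears all monomer and leaves other binding unchanged.

Lastly, photograph a fixed cell before and after permeabilization. Evenly losing around a sixth of the dextran is harmless, but regional loss is a problem. Six minutes of 500 nM jasplakinolide should erase a gradient sustained by turnover. Stay clear of nuclei, and do not infer absolute concentrations or polymerization competence.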